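A sea urchin embryo normally develops a narrow band of ciliated cells. A little Smad6, which inhibits BMP signalling, spreads that identity across its back. Slightly more spreads it all round, probably because related machinery in the Nodal pathway is blocked too.

In mouse heart cells, ranolazine inhibits a current that prolongs each electrical beat, yet the beat lasts longer, probably through effects on other currents. Both predictions fail by counting only one of a blocker's actions.

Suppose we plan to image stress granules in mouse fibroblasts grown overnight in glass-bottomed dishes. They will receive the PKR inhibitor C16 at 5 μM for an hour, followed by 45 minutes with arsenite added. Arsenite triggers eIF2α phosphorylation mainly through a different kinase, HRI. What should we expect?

Answering "no change" counts only one action again. PKR is the named target, like BMP or the heart current, but granules have other inputs, and disturbing one could make PKR look falsely important.

The direction has to come from experience. In rat kidney epithelial cells, this treatment largely abolishes granules without lowering eIF2α phosphorylation. Nuclear RNA-binding proteins, including HuR and TIA-1, spill into the cytoplasm and may keep mRNA dispersed. In fibroblasts, suspect a similar loss and test for it.

Measure phosphorylated eIF2α, granules marked by endogenous YB-1, and HuR's nuclear to cytoplasmic ratio, comparing drug with vehicle before and after stress. If granules and the ratio fall while phosphorylation persists, withhold any claim about PKR until genetic depletion supports it.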